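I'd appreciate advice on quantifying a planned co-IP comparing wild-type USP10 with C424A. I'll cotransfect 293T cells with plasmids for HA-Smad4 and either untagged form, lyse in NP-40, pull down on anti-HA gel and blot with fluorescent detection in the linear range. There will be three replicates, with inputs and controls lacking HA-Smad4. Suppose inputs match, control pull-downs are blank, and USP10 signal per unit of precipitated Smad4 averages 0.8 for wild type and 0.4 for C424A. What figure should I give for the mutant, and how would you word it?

Dividing USP10 signal by precipitated Smad4 corrects for differences in bait recovery. Matched inputs exclude lower mutant expression as the explanation, blank control pull-downs exclude appreciable sticking to the gel, and linear detection makes the ratio meaningful. The values 0.8 and 0.4 depend on the antibodies and so are not stoichiometries, but that scaling cancels when one is divided by the other.

Overexpression and the HA tag could favour an association that is weaker or absent between native proteins. However, both USP10 forms encounter the same tagged bait at matched abundance, so these conditions do not readily explain a twofold difference between them. They would matter for a claim about endogenous complexes, which this comparison does not need to make.

Because the constructs are untagged, the USP10 antibody will also detect endogenous protein. Transfected USP10 in 293T cells normally far exceeds it, so the contribution should be small. As a rough illustration, an endogenous signal of 0.05 in both lanes would shift the corrected ratio only from 0.50 to 0.47, leaving the conclusion intact.

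The figure to give is 0.4 divided by 0.8, or 50% of wild type. Calculate the mutant-to-wild-type ratio within each replicate and show all three values with their mean and spread. Suitable wording would be: “In cotransfected 293T cells, USP10 C424A co-immunoprecipitated with HA-Smad4 at approximately 50% of the wild-type level, after normalisation to precipitated Smad4 (n = 3), with comparable input expression.” This describes a reduced but retained association, without implying a measured change in binding affinity.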